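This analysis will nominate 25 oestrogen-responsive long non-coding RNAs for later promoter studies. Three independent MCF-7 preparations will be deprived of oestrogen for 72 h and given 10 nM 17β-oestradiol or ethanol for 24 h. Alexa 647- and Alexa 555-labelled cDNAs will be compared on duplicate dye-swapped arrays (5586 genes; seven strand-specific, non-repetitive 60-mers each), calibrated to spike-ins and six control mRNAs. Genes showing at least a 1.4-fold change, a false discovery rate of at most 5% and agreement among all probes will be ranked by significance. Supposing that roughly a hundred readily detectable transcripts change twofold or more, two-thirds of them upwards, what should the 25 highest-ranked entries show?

If I imagine the promoter studies failing despite clean spike-ins, dye swaps and control mRNAs, the likeliest explanation is that I measured a real change but attributed it to the wrong transcription unit. A candidate inside an induced gene's intron, or just downstream on the same strand, could be reporting pre-mRNA or read-through. All seven probes would agree, yet there would be no independent promoter. To spoil the list, such loci would have to dominate the responders. I could believe a few entries, but nothing here suggests most, and their genomic positions will flag them.

I also wonder about strand identity. Reverse transcriptase can make spurious second-strand cDNA, allowing an induced mRNA to light up probes for its antisense partner. That requires overlap with a fairly abundant responsive transcript, and the copied signal is usually a small fraction of the original. It threatens particular candidates more than the whole ranking, and actinomycin D during reverse transcription would reduce it.

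Then there is timing. By 24 hours, some changes will follow from secondary regulation or renewed proliferation. That is likely, but those RNAs are still oestrogen-responsive. It would only mislead me if I called them direct receptor targets.

With about a hundred readily detectable twofold responders competing for 25 places, I expect the top entries to be overwhelmingly real changes, mostly twofold or greater, with concordant probes, consistent direction across preparations and raw ratios that reverse on dye swapping. Roughly 16 or 17 should rise and eight or nine fall, give or take a few, with more rising if the inductions are stronger. Significance ranking will favour well-expressed, consistent transcripts, so these need not be the 25 largest changes. I would proceed, checking overlaps and transcript start sites before cloning promoters.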